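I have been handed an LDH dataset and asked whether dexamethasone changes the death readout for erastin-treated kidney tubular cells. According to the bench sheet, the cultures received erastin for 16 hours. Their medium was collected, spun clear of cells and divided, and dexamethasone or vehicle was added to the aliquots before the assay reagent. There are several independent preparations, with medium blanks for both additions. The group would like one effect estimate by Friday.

These readings arise when damaged cells leak LDH into the medium, where the enzyme drives a color reaction. A steroid could change the signal by altering either the amount released or the detection chemistry.

Do I need later harvests? I would if living cells had been pretreated. Dexamethasone can then increase early erastin death but reduce later death relative to vehicle, probably because ferritin induced through its receptor limits iron enough to overcome the loss of glutathione. I would have to establish the direction at each time and follow iron as well.

Here, though, the steroid went in after the cells were removed. Both aliquots inherited the same released LDH, and neither can mount a ferritin response. Any systematic difference concerns the assay itself, so an ordinary paired comparison will do.

I will subtract the matching blanks, check that readings lie in the linear range, and calculate the steroid-to-vehicle ratio for each preparation. Then I will average the log ratios, back-transform the mean and its confidence interval, and report that as dexamethasone's effect on LDH detection.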